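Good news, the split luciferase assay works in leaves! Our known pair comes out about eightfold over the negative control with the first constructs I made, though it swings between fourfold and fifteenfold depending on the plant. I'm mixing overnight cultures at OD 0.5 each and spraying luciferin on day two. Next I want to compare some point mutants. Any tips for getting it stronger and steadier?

Eightfold is a workable signal, and that spread between plants is normal. The biggest gain in steadiness will come from comparing each mutant with wild type on the same leaf, while the best chance of a stronger signal is trying other tag arrangements.

1. Before making mutants, swap the luciferase halves between partners and try the other termini where vectors and targeting signals allow. Choose the best ratio over a matched negative control, since geometry matters and your first pair may not be the best.
2. Subculture the overnights and harvest at OD600 around 0.8 to 1. Resuspend in 10 mM MES pH 5.6, 10 mM magnesium chloride and 150 µM acetosyringone for two to three hours. Add a P19 strain at OD 0.1 to 0.2, and compare days two and three once.
3. Use matching leaves on four- to five-week-old plants. Put wild type, the negative control and two mutants on each, rotating positions.
4. Replace spraying with leaf discs if you have a plate reader. Float three or four discs per patch individually in a white plate with 100 µl of 1 mM luciferin, and read after ten minutes in the dark. With a camera, infiltrate the luciferin for even delivery and keep the delay fixed.
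5. Include a reference such as Renilla or GFP at OD 0.05 to 0.1 to correct for transformation, keeping total OD constant.
6. Use six to eight plants in each of three experiments. Average discs within each patch and analyze log mutant-to-wild-type ratios, with plants as replicates. Dividing by a small, noisy negative may explain much of your current swing.

Blot the mutants, because an unstable protein looks just like a lost interaction. Also try the test strains at OD 0.1 to 0.2, since heavy expression can hide partial binding defects. Differences below about twofold are worth confirming with a quantitative binding assay.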